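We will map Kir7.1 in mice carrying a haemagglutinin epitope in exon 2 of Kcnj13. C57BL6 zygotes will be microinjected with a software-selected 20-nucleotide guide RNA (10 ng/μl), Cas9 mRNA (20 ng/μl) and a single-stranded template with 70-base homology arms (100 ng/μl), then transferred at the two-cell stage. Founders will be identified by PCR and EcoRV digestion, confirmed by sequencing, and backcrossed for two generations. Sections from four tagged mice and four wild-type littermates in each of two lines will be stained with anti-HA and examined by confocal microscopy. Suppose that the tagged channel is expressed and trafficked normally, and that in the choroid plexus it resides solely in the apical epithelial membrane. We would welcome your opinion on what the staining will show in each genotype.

Tagged mice from both lines should show a bright, continuous band of HA staining along the ventricle-facing surface of the choroid plexus epithelium. Wild-type littermates should show only faint background.

The apical membrane carries dense microvilli, so the signal should appear as a slightly thickened rim outlining each frond. Basolateral membranes, nuclei, stroma and capillaries should have no specific staining. Because the epitope is encoded at the native locus, expression will follow the gene's own regulation, and any heterozygotes should show the same pattern as homozygotes, probably more faintly. Wild types have Kir7.1 in the same place but lack the epitope.

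Cas9 could also have cut at sequences resembling the target, and two backcrosses would not remove every resulting mutation. To change this result, however, such a mutation would have to create an HA-reactive protein or disturb the epithelium's polarity. A typical small insertion or deletion cannot create the epitope, and stray integration of the template in frame within another expressed gene is very unlikely. Unlinked mutations would also segregate into both genotypes, and two independent lines are unlikely to share the same accident. Off-target cutting therefore gives no reason to expect a different pattern.

The design is adequate for the question, and four animals per genotype in each line should make the contrast clear.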